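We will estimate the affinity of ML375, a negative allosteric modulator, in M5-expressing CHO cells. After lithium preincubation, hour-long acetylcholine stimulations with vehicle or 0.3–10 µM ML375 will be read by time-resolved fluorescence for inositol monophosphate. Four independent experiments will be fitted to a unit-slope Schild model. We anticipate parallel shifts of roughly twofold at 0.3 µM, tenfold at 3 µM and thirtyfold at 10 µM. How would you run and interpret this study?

I'll start with the arithmetic. Dividing each concentration by its dose ratio minus one gives 0.30, 0.33 and 0.34 µM, so the anticipated shifts agree closely with a single affinity.

My main question is whether a competitive model suits an allosteric ligand. For a modulator of affinity, the dose ratio is (1 + B/KB)/(1 + αB/KB), where B is its concentration and α is the cooperativity factor. The shift eventually plateaus at 1/α. If α were 0.1, it could never exceed tenfold and the Schild estimate would mislead. Reaching thirtyfold with almost no curvature implies an α of roughly 0.01 or less, so the equation effectively reduces to the Schild form over this range.

Next I ask whether the curves really are comparable. Receptor reserve and signal amplification largely cancel, because I compare equal responses in the same cells. Slow modulator binding would not cancel, since only the treated wells would spend part of the hour approaching equilibrium. Nor would losses of this lipophilic compound to plastic or protein, where a halving of free concentration would cost 0.3 log units. Preincubation and serum-free buffer should keep these errors modest, and the consistent estimates across doses give no sign of a lag or saturable loss.

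I would preincubate ML375 for about 30 minutes, match DMSO and lithium throughout, and extend acetylcholine far enough to define every maximum. I would convert fluorescence ratios to inositol monophosphate within the standard curve's range, fit each experiment globally, check that a free slope is compatible with one, and average the four pKB values. The expected result is a functional KB of about 0.33 µM, or a pKB near 6.5, with strong negative cooperativity. That is a sound affinity estimate, although these curves alone would neither define α nor distinguish allosteric from competitive binding.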